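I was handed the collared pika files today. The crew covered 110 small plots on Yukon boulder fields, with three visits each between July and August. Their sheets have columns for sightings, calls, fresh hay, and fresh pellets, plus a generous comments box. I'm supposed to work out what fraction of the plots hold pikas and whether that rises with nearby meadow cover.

Observations of one sign differ in certainty. Mucus-bound pellets confirm current residents, whereas loose ones may be old, and even calls may come from outside. Trusting everything would probably inflate occupancy.

I'll use the comments to split records into ambiguous and unambiguous, then fit y ~ Bernoulli(z·p + (1−z)·f), with occupancy z depending on meadow cover. Each sign and grade gets its own true (p) and false (f) detection probabilities. Fixing f = 0 for mucus-bound pellets and confident sightings makes the other rates estimable. If confirmations are scarce, I'll simplify and vary the priors.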